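Glance at a plate of single mammary cells grown in gel, and you might write off every well without a visible organoid. You would be wrong about many. Some progenitors make clones too small to see, and reveal themselves only on replating, so populations with small clones seem poorer in progenitors than they are.

Fly geneticists can be similarly misled when they screen for mutants by the length of a DNA fragment. A line with a normal fragment may make no detectable protein, possibly owing to a slight change elsewhere in the gene. Both screens are tailored to the obvious positive, so their misses fall on a particular kind of real one.

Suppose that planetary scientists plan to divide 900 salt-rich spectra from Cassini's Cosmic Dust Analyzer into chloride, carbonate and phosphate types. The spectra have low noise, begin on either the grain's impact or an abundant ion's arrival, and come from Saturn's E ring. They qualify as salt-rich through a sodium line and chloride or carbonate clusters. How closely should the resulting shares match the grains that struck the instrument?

Qualifying as salt-rich is the equivalent of making a visible organoid or a shortened fragment. When sodium ions start the recording, their own line goes unrecorded. Chloride and carbonate grains still announce themselves through clusters, but phosphate grains have none of those and apparently get written off. Expect phosphate to look too scarce, probably by nearly threefold. That size is particular to this instrument and rests on a handful of events.

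Cells can be replated and flies stained, but each grain is measured once. The practical remedy is to calculate all three shares from impact-triggered spectra alone, about 36% of the class, or some 320 here. This would overcorrect if phosphate grains trigger on impact unusually easily, so the team should publish the restricted shares with binomial intervals, alongside the unrestricted phosphate share as a low estimate.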